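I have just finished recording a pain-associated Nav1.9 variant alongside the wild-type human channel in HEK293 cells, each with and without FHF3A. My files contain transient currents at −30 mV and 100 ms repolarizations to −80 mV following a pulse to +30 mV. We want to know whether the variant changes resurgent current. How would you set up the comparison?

Base it on the first few milliseconds, because FHF-driven resurgence in Nav1.9 peaks at approximately 2 ms. For each channel, use cells without FHF3A to bracket the period after the tail but before the slow inward rise. Express the leak-subtracted maximum there as a percentage of that cell's transient peak.

Compare the late, nondecaying current separately. It arises without FHF and is likely window current, so a variant that enlarges it could falsely seem more resurgent if you took the overall maximum, or less resurgent if you subtracted it as baseline.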